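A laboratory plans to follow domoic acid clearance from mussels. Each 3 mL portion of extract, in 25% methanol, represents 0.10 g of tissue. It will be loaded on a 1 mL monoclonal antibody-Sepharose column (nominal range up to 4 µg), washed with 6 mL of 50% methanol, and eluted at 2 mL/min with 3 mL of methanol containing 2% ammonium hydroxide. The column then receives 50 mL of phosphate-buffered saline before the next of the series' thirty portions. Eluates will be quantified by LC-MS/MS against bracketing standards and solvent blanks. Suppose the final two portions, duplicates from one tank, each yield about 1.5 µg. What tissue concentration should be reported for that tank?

The direct calculation is 1.5 µg divided by 0.10 g, or 15 mg/kg. It holds only if the column still captures essentially all the domoic acid applied.

The final portions meet antibody that has already undergone 28 and 29 elutions with alkaline methanol. This eluent works by disrupting the binding site, and recovery can be slow and incomplete. The 50 mL buffer rinse, roughly 25 minutes at the stated flow, restores pH and solvent but need not restore the protein. Falling from 4 µg to 1.5 µg of capacity requires a loss of only about 3.5% per cycle, which is very plausible under these conditions.

A saturated column lets the excess pass through and returns about its remaining capacity. Consecutive duplicates would therefore agree whether they contained 1.5 µg or several times that amount. Bracketing standards and solvent blanks check the instrument and cannot reveal this loss. Declining capacity could even imitate clearance if samples were run in time order. The error matters because the usual regulatory limit of 20 mg/kg corresponds to just 2 µg per portion.

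These results support only a lower bound of about 15 mg/kg, and the true concentration may be substantially higher. Retained extract should be rerun on a fresh column at the normal load and at a severalfold dilution, with a value reported once the dilution-corrected results agree. Loading a 4 µg standard on the used column and measuring the flow-through and eluate would show whether earlier portions also need repeating.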